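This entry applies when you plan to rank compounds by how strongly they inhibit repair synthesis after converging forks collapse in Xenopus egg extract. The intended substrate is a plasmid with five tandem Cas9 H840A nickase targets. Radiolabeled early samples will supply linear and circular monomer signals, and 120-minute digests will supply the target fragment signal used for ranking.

Compare the array with a one-target plasmid before screening. In this extract, five targets give efficient collapse but no detectable completion, leaving nothing to inhibit.

1. Run both repeatedly with nuclease-dead controls, because one-target synthesis is detectable but variable.
2. Calculate collapse, f = 2 × linear/(linear + circular), to set the no-repair baseline of 1 − f/2, adjusted for replication efficiency.
3. Normalize the target fragment to an unnickable fragment and the dead control. Only signal above baseline indicates repair.
4. If the array repairs less per collapse, screen with one target or with enzyme-free nicks protected by Tet repressor.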